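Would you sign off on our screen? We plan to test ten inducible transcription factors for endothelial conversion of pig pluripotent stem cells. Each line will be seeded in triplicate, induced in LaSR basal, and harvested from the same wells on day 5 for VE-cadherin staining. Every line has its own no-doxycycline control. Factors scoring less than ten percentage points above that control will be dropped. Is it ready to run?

Spontaneous differentiation would be the usual objection, but your matched uninduced wells account for it.

My hesitation is that you will eliminate candidates permanently after seeing each in just one environment. Such a filter selects for compatibility with that environment as well as for ability. Its mistakes also stay hidden, because nobody retests the rejects.

Your filter favours factors that work in LaSR basal without a passage. With human cells, that could exclude SOX17, which can score below 5% under such handling and about 44% after sparse replating. It could also demote ETV2, which can reach over 90% in plain DMEM/F12 but only about 30% in your medium. The biology behind this is unresolved, so I can't promise that pig cells behave alike. I do think false negatives are plausible enough to check.

Before applying the cutoff, test whether handling or medium is keeping scores down. Run each factor in LaSR basal, mTeSR and plain DMEM/F12, with the same growth factor additions, and divide each set into undisturbed and replated wells. For the latter, dissociate with Accutase on day 2 and reseed on laminin-511 fragment with 5 µM Y-27632, maintaining doxycycline. Try 18,000 cells/cm² and a density on either side, since that figure comes from human cells. Keep any factor that reproducibly clears your cutoff, with a useful cell yield, in any of these conditions.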